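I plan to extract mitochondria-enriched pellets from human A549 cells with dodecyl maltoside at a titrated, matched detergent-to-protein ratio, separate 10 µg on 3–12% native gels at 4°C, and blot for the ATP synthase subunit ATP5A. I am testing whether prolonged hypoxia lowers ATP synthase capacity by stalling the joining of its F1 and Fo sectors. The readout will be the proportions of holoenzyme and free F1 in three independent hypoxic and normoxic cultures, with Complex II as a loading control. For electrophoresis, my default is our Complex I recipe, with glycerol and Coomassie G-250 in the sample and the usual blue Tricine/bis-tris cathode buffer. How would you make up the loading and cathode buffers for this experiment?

I need free F1 on the blot to represent F1 that was unattached in the mitochondria. That requires the holoenzyme to survive both extraction and electrophoresis. The detergent is titrated and matched, the run is cold, and proportions within a lane are fairly insensitive to loading. The buffers, though, are justified only by working for Complex I.

Coomassie G-250 is not inert. It coats hydrophobic surfaces with negative charge and, together with dodecyl maltoside, can act like an anionic detergent. ATP synthase can shed F1-containing subcomplexes under those conditions, especially if its membrane sector is already weakened. That would generate the very band I am counting.

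Would the normoxic control cancel this out? It would only if both enzymes were equally robust. Hypoxia could alter lipids or stabilising subunits, leaving an enzyme that is joined but more fragile. Dye-induced breakage would then mimic stalled assembly in all three cultures, while Complex II looked normal. I cannot dismiss that risk, and removing dye from the sample alone would not help enough, because it also enters from the cathode buffer.

Can I manage without the charge it supplies? ATP synthase and F1 are negatively charged at pH 7, so both should migrate, although I expect broader bands and unreliable size markers. Deoxycholate would sharpen them but reintroduce an anionic detergent. The remaining danger is that holoenzyme aggregates more readily than soluble F1, skewing the proportions. A little neutral detergent in the gel, near its critical micelle concentration, should limit that, and any trapped material would show at the wells. Free F1 that still increased without dye would be better evidence for stalled joining, though not proof of it.

I will therefore run clear-native gels. The loading mixture will be the extract in its existing buffer and titrated detergent, with 10% glycerol and 0.01% Ponceau S to mark the front. The cathode buffer will be 50 mM Tricine and 15 mM bis-tris, pH 7.0, with no Coomassie in either. To guard against holoenzyme loss, I will include 0.01% dodecyl maltoside in the gel and blot the well region too.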